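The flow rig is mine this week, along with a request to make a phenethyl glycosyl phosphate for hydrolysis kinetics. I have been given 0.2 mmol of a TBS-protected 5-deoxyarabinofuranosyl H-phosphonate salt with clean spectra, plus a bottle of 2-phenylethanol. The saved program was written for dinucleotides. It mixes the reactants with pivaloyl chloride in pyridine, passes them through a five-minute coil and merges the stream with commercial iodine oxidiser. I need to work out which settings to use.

Before touching the flow rates, I have to think about the solvent. In the dinucleotide work, phosphorus was never anomeric. Here it is, and the sugar is both deoxygenated and silylated, so the activated group should leave easily. With pyridine all around it, I could collect a great deal of N-glycosyl pyridinium salt. Running the reaction in tubing does not remove that risk, and nobody knows whether a short, cold pass would avoid it.

I will switch to 2,6-lutidine, whose nitrogen is shielded by two methyl groups. The commercial oxidiser must go as well, since it normally contains pyridine and either stage might cause displacement. Coupling will now take about 22 hours, which rules out the coil. I will flush the pumps and use them to feed a stirred flask.

1. Tonight I will strip the salt down from toluene and leave it under vacuum.
2. Tomorrow I will take it up in 3 mL of dry lutidine and stir it with 1.0 mmol of phenylethanol for ten minutes.
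3. I will slowly feed in 0.9 mmol of pivaloyl chloride at room temperature.
4. I will withdraw samples for ³¹P NMR and end the coupling when they show it is done.
5. With the flask at 0 °C, I will pump in 76 mg of iodine in 2 mL of 50:1 lutidine/water and give it an hour.
6. I will add thiosulfate in triethylammonium bicarbonate buffer, then extract with chloroform.
7. I will elute from silica with 0–10% methanol in chloroform plus 1% triethylamine, repeat if necessary, and wash with the buffer to get the stable salt.

I am looking for phosphorus near −2 ppm in CDCl₃ and an anomeric proton that is still split by it. I will tell my colleague to hope for about 0.08 mmol, or 40%. That figure is borrowed from a different sugar, so I should rehearse on a small portion before promising it.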